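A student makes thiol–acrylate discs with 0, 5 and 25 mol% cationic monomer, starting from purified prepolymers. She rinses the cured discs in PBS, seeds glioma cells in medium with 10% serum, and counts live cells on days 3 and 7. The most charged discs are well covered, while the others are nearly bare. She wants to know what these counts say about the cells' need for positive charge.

Model the live density at charge q as D(q) = A(q) × S(q), where A is what the clean network supports and S is the fraction remaining after interference from residues. Purifying prepolymers cannot guarantee S = 1, because curing can leave unbound polymer and solvent.

The measured ratio is therefore R = [A(25)/A(0)] × [S(25)/S(0)]. If strong charge compensates for residues, the second factor alone can reach roughly ten. Rinsed discs cannot separate these factors, so she must push S toward one and measure again.

She should split every formulation into rinsed discs and discs dialyzed for several days against excess water, changed daily. The dialyzed discs and an extra undialyzed set get one hour in 70% ethanol. All are washed three times in sterile PBS, equilibrated in medium and seeded together. She then calculates R for each treatment and tests the charge-by-purification interaction by two-way ANOVA on biological replicates.

If R approaches one because neutral discs improve, these cells do not require a cationic network. Residues remain the probable explanation, since none has been identified.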